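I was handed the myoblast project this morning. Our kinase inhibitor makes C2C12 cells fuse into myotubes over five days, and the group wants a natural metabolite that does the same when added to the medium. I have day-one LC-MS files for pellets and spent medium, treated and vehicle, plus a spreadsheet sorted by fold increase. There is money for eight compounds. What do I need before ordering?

That sort order could bury the answer. An active metabolite might fall in the pellet because it is exported, then be too dilute outside for the peak picker. I'll keep significant changes in both directions and integrate each in the raw medium files without a threshold, promoting any that rise. I also need a small run with a related inhibitor that reaches the kinase but doesn't cause fusion, since many responses will be irrelevant. Metabolites moved only by our drug get ordered first, however modest the change. A fall could just be consumption, so adding them to cells will decide.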